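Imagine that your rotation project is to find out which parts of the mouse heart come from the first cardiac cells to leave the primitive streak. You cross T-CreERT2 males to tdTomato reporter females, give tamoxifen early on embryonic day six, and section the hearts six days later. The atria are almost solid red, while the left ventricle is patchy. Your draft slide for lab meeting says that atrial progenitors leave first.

That slide has the order backwards. Tamoxifen keeps working for at least a day, and T is weaker when ventricular progenitors leave than when atrial progenitors follow, hours later. Expect the latecomers to label roughly three times more completely, probably because they contain more Cre. That link is correlative, so compare Cre staining across your stages. Dosing a day before T starts merely gives sparse label.

Instead, dose successive litters later and measure each chamber's red fraction. Whichever loses label first left first. To mark ventricles while sparing atria, use Foxa2-CreERT2, accepting low coverage.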